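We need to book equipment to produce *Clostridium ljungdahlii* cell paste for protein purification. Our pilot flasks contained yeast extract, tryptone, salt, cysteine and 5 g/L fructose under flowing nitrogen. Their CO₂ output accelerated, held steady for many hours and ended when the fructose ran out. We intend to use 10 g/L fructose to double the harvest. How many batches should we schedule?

The long steady output with fructose remaining is the telling detail. It suggests that growth stalled early, probably for lack of iron, so extra sugar would mostly lengthen each batch.

During unrestricted growth, biomass, iron uptake and cumulative CO₂ increase together. Once iron runs out, the existing cells keep fermenting at a nearly fixed rate. If the broth supplies iron at concentration s and you add x, cumulative CO₂ at plateau onset is Q = b(s + x) = a + bx. Hence s = a/b, and sustaining growth up to a total CO₂ output T requires x = (T − a)/b.

Obtain a and b by adding 0, 5, 10 and 20 µM iron(II) to flasks from one preculture. Fit only those that plateau, since the others give lower bounds.

At two CO₂ per fructose, T is 111 mmol/L. Provisional values of 2 mmol/µmol for b and 5 µM for s suggest adding roughly 50 µM. This extrapolates from thin evidence, so verify that the plateau disappears. Then divide the paste you need by the supplemented harvest per batch.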